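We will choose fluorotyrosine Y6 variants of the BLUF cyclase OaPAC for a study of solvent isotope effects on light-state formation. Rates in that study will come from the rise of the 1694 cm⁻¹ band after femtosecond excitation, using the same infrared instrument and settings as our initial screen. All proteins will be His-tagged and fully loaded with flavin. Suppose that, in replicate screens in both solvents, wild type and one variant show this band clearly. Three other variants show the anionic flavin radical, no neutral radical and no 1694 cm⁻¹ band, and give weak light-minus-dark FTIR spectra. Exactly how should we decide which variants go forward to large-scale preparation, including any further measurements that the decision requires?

A missing 1694 cm⁻¹ band could reflect a failed measurement, so it is worth asking whether your three negative variants had a fair test. Poor cofactor occupancy is excluded by full flavin loading. Failed excitation or poor pump-probe overlap is hard to reconcile with the anionic radical, which shows that the samples absorbed the pulse, transferred an electron and gave a detectable transient. The His tag is shared with the proteins that work, and those proteins also show that the band is observable in both solvents. Replication makes an isolated bad run unlikely.

The stronger rival is that these variants do reach a light state, but in low yield, beyond your time window or with a shifted band. The absent neutral radical suggests that the usual proton transfer is impaired, and the weak FTIR differences fit with little light state accumulating. Neither proves inactivity, since rapid dark recovery could also weaken a steady-state spectrum, and a small structural change might still stimulate the cyclase.

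That ambiguity would matter if you were classifying variants as functional or dead. Your study, however, needs the rise of one particular band, on the same instrument and settings that failed to detect it. A variant could prove fully light-activated in a cyclase assay and still give you no rise to fit. Recovery kinetics or longer delays might explain the absence, but would not supply that rate under your chosen conditions. Preparing more protein would not change the signal per sample either. The screen has therefore tested precisely the property you need.

Take wild type and the one variant with a clear 1694 cm⁻¹ band in both solvents to large-scale preparation, and leave out the other three as unmeasurable by this readout. No further measurements are required. I am confident in that selection.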